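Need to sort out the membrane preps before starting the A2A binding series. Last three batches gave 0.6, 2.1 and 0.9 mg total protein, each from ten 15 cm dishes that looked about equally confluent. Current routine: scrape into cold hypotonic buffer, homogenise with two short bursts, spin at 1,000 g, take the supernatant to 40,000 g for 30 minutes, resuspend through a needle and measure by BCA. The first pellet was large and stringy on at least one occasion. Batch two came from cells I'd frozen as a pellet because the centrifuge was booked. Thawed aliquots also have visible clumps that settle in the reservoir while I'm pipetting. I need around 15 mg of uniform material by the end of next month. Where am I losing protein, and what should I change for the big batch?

You're most likely losing membranes in the 1,000 g pellet through incomplete lysis. Two short bursts can leave many cells intact, and freezing probably helped break open batch two. The stringiness suggests released DNA, which drags membranes down too. Clumps also make BCA sampling unreliable, so some of the spread may be measurement error.

First, thoroughly homogenise and re-assay an aliquot of each batch. Then try the changes below on ten dishes, keeping every fraction. Check the first pellet with trypan blue: intact cells mean more homogenising, while slime means DNA.

- Freeze all harvests as PBS-washed pellets at -80 °C, which also lets you stockpile.
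- Thaw into about 20 mL of cold 10 mM Tris, pH 7.4, with EDTA-free protease inhibitors, 2 mM MgCl2 and 25 U/mL Benzonase. Leave on ice for 30 minutes.
- Homogenise with three or four 10-second bursts, cooling between them, until about 90% of cells are broken.
- Spin at 1,000 g for 10 minutes, rehomogenise the pellet, spin again and pool the supernatants.
- Keep your 40,000 g spin, adding one wash.
- Resuspend with a Dounce before using the needle, aiming for 1 to 2 mg/mL. Run the BCA at two dilutions with 1% SDS in samples and standards.

If recovery stays poor, skip the slow spin. Crude total membranes often work well, provided nonspecific binding is acceptable. Compare total specific binding as well as protein, since extra protein needn't mean extra receptor.

At batch two's yield, 15 mg takes about 72 dishes, so plan on 90 to 100 and adjust after the pilot. Pool everything, homogenise once more and snap-freeze single-use aliquots in buffer with 10% sucrose, mixing as you dispense. Run a saturation curve on one before starting the series.

On assay days, briefly rehomogenise after thawing and mix the reservoir between additions. Pretreat with adenosine deaminase, about 2 U/mL for 30 minutes at room temperature, because endogenous adenosine competes for A2A binding.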